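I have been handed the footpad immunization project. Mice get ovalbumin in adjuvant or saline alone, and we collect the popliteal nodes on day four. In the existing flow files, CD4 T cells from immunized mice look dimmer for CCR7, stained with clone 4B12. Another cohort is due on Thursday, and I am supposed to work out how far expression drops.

Before I call this a drop, I need to consider what the antibody can see. Inflamed nodes may hold different amounts of chemokine, and bound CCL19 hinders 4B12. Occupied receptors would look like missing ones, so repeating the stain settles nothing.

I will keep Thursday's cells cold and halve every suspension, saline mice included. One half gets ice-cold 0.2 M acetic acid with 0.5 M NaCl to strip ligand, and the other gets a mock wash. I will neutralize immediately in excess cold buffered medium, wash twice and stain identically, with viability dye and a fluorescence-minus-one control for each half.

That needs a pilot first. Labs disagree about this effect, so I will check that CCL19 loading on ice dims our control cells. Then I will try 15–60 seconds of acid, taking the shortest exposure that restores staining without harming viability, lineage markers or unloaded cells' CCR7 signal.

Within matched subsets, immunized cells rising to meet washed controls would suggest occupancy. Falling controls would suggest damage. Any remaining gap sends me to permeabilized staining and mRNA.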